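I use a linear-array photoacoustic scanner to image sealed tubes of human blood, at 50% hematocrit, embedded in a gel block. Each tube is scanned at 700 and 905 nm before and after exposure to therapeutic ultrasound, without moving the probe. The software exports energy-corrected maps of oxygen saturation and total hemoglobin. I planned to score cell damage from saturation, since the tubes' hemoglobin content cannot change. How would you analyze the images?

Score damage from the total hemoglobin maps. Rupturing cells in concentrated blood lowers near-infrared amplitude despite unchanged hemoglobin content, whereas saturation hardly responds because both wavelengths weaken together. At fixed gain and temperature, average the same region in each scan and calculate the fraction lysed as 1 − after/before. Then image tubes of that donor's blood containing 0–30% matched, clarified lysate at the same depth, and correct your scores with their curve. Those tubes also test whether this sparsely validated relationship holds on your scanner.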